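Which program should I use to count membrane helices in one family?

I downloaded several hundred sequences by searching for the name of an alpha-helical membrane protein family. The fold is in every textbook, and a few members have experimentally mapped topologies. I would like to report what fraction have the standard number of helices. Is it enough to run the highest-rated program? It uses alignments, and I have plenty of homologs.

Picking the benchmark leader is the common choice, but its score was earned on proteins filtered to remove redundancy. Your sequences resemble each other, so one blind spot can recur throughout. A tool that is usually right four times in five may miscount half a family, and neither profiles nor a famous fold will protect you.

What matters most is testing several tools on your own material.

1. Estimate from curated records how many hits should have the standard count, because name searches admit outsiders.
2. Trim signal and transit peptides. Wherever you cut a signal peptide, fix the new N-terminus as non-cytosolic.
3. Run predictors built on different algorithms, and score each on well-characterized members of every large subfamily, using your actual pipeline.
4. Borrow experimental topology from homologs with more than 40% identity and more than 80% of the query's length, provided the alignment covers every helix.
5. Give each predictor a weight equal to its per-protein accuracy, from 0 to 1, and give experimental evidence about 20. At each residue, divide the weight behind each label by the total weight. Feed these supports into a topology hidden Markov model as constraints.
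6. Average the posterior probabilities of the labels along the best path to get a reliability. Start with a cutoff near 0.85 and recalibrate it on your known members.
7. Examine unusual counts, divided votes and low reliabilities before reporting any as real variants.

If you only need a descriptive figure, curated annotations serve about as well, though many are predictions themselves.

The evidence here is limited to helix counts in GPCRs with older software, and the consensus was not tested blind. Labs have even ranked the same tools in opposite orders, for unknown reasons. Your family may behave differently, and step 3 is how you find out.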